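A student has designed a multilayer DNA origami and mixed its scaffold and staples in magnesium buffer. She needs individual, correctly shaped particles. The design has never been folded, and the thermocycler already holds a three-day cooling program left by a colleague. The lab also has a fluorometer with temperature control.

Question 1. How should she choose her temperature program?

She should locate the folding window by light scattering and anneal only there. With excitation and detection both near 350 nm, she denatures the mixture at 67 °C, then records about 30 minutes at each 1 °C step down. Large rises mark folding. Her program becomes 15 minutes at 67 °C, those steps held until their plateaus, and quick cooling to 4 °C.

Question 2. Why is the three-day program a poor precaution?

Even complex origami can fold in 1–4 hours across a few degrees, sometimes above 60 °C. The remaining days appear mainly to add multimers and aggregates, probably because finished particles associate while warm.

Question 3. Does a rising signal prove that she has good particles?

It does not, because aggregates scatter too. She should inspect the leading band, slower bands and wells of an agarose gel, then image the extracted monomers. The support for short anneals is qualitative and covers few designs, so incomplete folding should prompt her to revisit the window and dwells.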